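Human NK cells expanded on K562-CD137L-CD86 feeders with IL-15 and IL-21 cause weight loss 24–48 hours after transfer into NOG-IL-15 transgenic mice. The loss is usually transient, but it is worse after irradiation and drastic with some donors. Keeping cytokines in the culture until harvest therefore risks sick animals just as your experiment begins.

Resting the cells without cytokines prevents this. In irradiated NOG-IL-15 mice, rested cells cause no weight loss and leave plasma human IFN-γ undetectable. They persist at least as well as unrested cells at about three weeks. They also retain their antitumor activity with anti-CD20 against Daudi lymphoma.

The likely cause of the weight loss is NK activation, since resting lowers CD69 and IFN-γ while preserving CD16, NKp46 and NKG2D. Carried-over cytokines or feeder debris could also be responsible. Washing and resting makes sense either way, but judge tolerability by body weight, because CD69 is not an established predictor.

Expand the cells for about fourteen days, washing them and switching to cytokine-free medium for the final 2–4 days. One workable conditioning schedule is 0.9 Gy four days before transfer, as NOG-IL-15 mice tolerate 1.5 Gy poorly. Inject ten million cells intravenously in one dose, which gives more NK cells in blood and spleen than two doses of five million.

Weigh the mice before transfer and daily for at least three days, applying your approved humane endpoints. Protection is not established for every donor, so if weight still falls, compare with irradiated mice given vehicle. Similar losses point to irradiation or handling. If only cell recipients lose weight, a longer rest or another donor is the first thing to try.

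With other expansion methods, engineered NK cells or other hosts, including NSG-IL-15 mice with their much lower IL-15 levels, run a small pilot first. Give identically irradiated mice rested cells, equally washed unrested cells from the same donor, or vehicle. Adopt resting if only the unrested group loses weight and the rested cells still persist. Treat it as optional for that donor if no group loses weight.

Keeping cytokines until harvest is still right for purely in vitro work, or when you are testing a product that will be given unrested. Otherwise, before transferring these expanded NK cells into NOG-IL-15 mice, wash them and rest them without cytokines for the final 2–4 days.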